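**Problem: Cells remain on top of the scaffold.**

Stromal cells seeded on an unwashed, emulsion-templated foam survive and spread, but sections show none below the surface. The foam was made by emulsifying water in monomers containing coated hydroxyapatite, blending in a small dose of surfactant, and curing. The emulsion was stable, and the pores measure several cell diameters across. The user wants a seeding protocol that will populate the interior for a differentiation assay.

**Likely cause:** The pores may not connect, in which case no seeding protocol will fill them. A little surfactant added to a completed emulsion probably penetrates the particle shells poorly, so the foam can cure closed. Inspect a fracture face by electron microscopy for windows.

**Remedy:** If windows are scarce, remake the foam with the same dose, delivered before the water is finished. Thin the surfactant with its own weight of the recipe's monomer. Shake two thirds of the water into the particle suspension in two additions, add the thinned surfactant, and then shake in the rest. That last water is thought to create surface the surfactant can reach. Avoid moving the surfactant to the beginning, where it can prevent a stable emulsion, and avoid relying on a centrifugal mixer, which may not emulsify the suspension.

**Verification:** Experience varies between groups, and improved cell infiltration has not been demonstrated. Image foams made with early, intermediate and final addition, then section seeded samples before committing to the assay.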